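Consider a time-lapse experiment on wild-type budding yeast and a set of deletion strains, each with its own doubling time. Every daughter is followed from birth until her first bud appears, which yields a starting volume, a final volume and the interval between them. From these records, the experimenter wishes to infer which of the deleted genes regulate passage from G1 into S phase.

A daughter growing exponentially at specific rate μ for time T reaches V_exit = V_birth × exp(μT). Her log gain is therefore G = μT.

Empirically, typical wild-type duration is a decreasing function of birth volume, f(V_birth), nearly independent of μ. Let a mutation add a regulatory shift δ. At equal birth volume, the mutant differs from wild type by

ΔT = δ

ΔG = (μ_mut − μ_wt) × f(V_birth) + μ_mut × δ.

For a slow mutant, the first term of ΔG is negative. It imitates inhibitor loss when δ is zero and can cancel a positive δ. Only ΔT isolates regulation.

To estimate δ, hold birth volume approximately fixed by splitting the overlap of both strains' central 80% ranges into ten equal-width bins. Average the mutant-minus-wild-type differences in median T, using at least 100 daughters per strain, each born with 100 minutes or more of movie remaining. Judge the result against wild-type replicates. A negative δ suggests a deleted inhibitor.

The premise covers daughters at doubling times of 86–124 minutes and is assumed to extend to genetic slowing. Check that wild-type f stays the same across carbon sources spanning the mutants' rates.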